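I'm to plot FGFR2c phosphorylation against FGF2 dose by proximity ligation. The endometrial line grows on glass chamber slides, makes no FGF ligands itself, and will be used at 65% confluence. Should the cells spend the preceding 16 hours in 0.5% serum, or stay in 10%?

A night on short rations is a treatment, and living cells can adjust to a treatment before I measure anything. With this receptor, the danger is that starvation can lower the cells' own FGF2 and conceal self-stimulation, while added ligand still works. Labs see this in some lines and not others, so in a ligand-producing line I'd check FGF2 and phosphorylation at both serum levels.

But that requires a home-made ligand to lose, and these cells have none. There is no loop to interrupt. Full serum would only bring in factors that might blur the bottom of my curve.

I'll wash, give 0.5% serum for 16 hours, and apply the FGF2 series for 30 minutes with 5 µg/mL heparan sulfate before fixing.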